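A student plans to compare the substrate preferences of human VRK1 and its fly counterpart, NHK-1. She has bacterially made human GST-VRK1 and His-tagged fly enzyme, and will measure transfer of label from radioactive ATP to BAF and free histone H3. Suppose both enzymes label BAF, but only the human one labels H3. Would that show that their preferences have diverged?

Only the human enzyme carries GST, so species and tag change together.

**1. Why does that matter if both enzymes label BAF?**

BAF shows only that they are active. Taking GST off human VRK1 leaves BAF radiolabelling as it was, while radiolabelling of free H3 drops below detection. The supposed species difference would rest on a signal that the human kinase doesn't give without GST.

**2. Why does the fusion label H3, and must she find out first?**

The cause is unknown. GST might change the kinase's shape or substrate affinity, or a contaminant might accompany it. Her next step is the same under any of these explanations.

**3. What comparison should she make?**

She should prepare His-tagged human VRK1 and assay it beside the fusion and the fly enzyme on both substrates, using equal molar concentrations and unsaturated signals. She should expect the His-tagged human enzyme to label BAF but not detectably H3. The two human forms reveal what depends on the GST preparation. For the species comparison, she should use the two His-tagged enzymes.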